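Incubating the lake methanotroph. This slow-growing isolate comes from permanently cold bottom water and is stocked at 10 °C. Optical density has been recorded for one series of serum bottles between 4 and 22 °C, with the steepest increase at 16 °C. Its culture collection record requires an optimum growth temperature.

Every bottle came straight from 10 °C, so lasting growth at 16 °C is untested.

1. Grow at least three passages at 16 °C, adjacent temperatures and 10 °C, because slowing can continue beyond passage two.
2. Transfer at one fixed density and dilution to keep rates comparable.
3. Record the fastest temperature showing no continuing decline against the 10 °C control, since an early lead can vanish.
4. Allow roughly a year, as the coldest bottles may need it.

This precaution rests on one ammonia oxidizer. Steady rates would confirm 16 °C.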